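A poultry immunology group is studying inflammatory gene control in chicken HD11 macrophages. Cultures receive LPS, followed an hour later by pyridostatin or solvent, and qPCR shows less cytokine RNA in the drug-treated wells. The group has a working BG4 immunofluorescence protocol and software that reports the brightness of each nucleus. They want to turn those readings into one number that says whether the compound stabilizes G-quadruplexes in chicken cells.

Calculate the ratio of drug to solvent in cultures that never receive LPS. The reason follows from what contributes to a nucleus's brightness.

BG4 reports the quadruplexes detectable at fixation. Let B be the resting signal, D the drug's effect, L the effect of LPS, and I their interaction. The four possible means are:

- Solvent gives B.
- Drug gives B + D.
- LPS gives B + L.
- Both give B + L + D + I.

Copying the qPCR design subtracts the third from the fourth, leaving D + I. When LPS arrives first or simultaneously, I can be negative enough to cancel D, and cytokine suppression does not rule this out. A difference of zero therefore cannot distinguish an inactive drug from a cancelled increase.

The first two conditions isolate D. Using the qPCR dose and drug exposure, compute R = mean(drug) / mean(solvent) = 1 + D/B. If R exceeds one across three independent experiments, stabilization is supported, although its role in cytokine control remains unproven.

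The interaction is known from a single mouse line, and its mechanism is unsettled. Staining all four conditions lets you estimate I for HD11.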